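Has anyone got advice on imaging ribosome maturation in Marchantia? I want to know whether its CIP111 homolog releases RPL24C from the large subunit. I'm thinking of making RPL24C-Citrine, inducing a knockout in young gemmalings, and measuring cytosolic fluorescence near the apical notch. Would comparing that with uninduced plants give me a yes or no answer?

A missing rise wouldn't mean no. In Arabidopsis root meristems, OPNR complex knockouts, including CIP111, reduce an already bright cytosolic RPL24C-YFP signal, yet knockout callus accumulates native RPL24C in cytosolic 60S fractions. That isn't established for Marchantia, so check your fusion by imaging verified knockouts and mocks identically. If it starts mainly nuclear and its background-subtracted cytosolic signal climbs, keep it. Otherwise, test a Marchantia version of YFP-NOG1-1, an indirect reporter that works in Arabidopsis, and measure native RPL24C in 60S fractions by mass spectrometry.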